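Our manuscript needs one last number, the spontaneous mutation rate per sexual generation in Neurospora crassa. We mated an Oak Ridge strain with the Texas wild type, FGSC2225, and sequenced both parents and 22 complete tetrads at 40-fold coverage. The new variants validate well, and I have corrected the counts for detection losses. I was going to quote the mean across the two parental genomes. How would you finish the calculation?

Your Texas parent is Mauriceville, which is largely deficient in repeat-induced point mutation (RIP), even opposite a proficient partner. Expect around five mutations per cycle from it, versus well over a hundred from a proficient genome. Your mean would therefore be about half the proficient rate.

Use neighboring polymorphisms to give each 2:2 mutation a parent, counting it once per ascus. Divide each parent's corrected total by 22. Confirm that Oak Ridge shows clustered transitions in repeats, quote its rate alone, and list Mauriceville's separately. Add other proficient crosses before calling the figure typical.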